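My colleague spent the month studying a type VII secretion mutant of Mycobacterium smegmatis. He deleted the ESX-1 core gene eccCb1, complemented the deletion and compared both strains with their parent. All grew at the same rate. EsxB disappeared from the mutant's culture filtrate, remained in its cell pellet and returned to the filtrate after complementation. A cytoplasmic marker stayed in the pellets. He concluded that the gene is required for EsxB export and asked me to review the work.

The usual approach is to read a deletion and its complement against the parent, and its weakness is that isolating a mutant can select for a hidden background change. That is a real concern for ESX-5 core genes in slow-growing mycobacteria. They are normally essential, and viable mutants may owe their survival to a leaky outer membrane even when the lipid PDIM is present. For such a strain, I would request ampicillin sensitivity measurements on the whole trio and look for hypersensitivity persisting after complementation.

This deletion, though, is in ESX-1 of M. smegmatis. That system is dispensable for growth in culture, and this fast-growing species has no ESX-5. Nothing about recovering the mutant required a weakened envelope, so there is no special reason to add a permeability assay.

I therefore reviewed it as a routine secretion experiment. The pellet signal shows that EsxB is still made, the cytoplasmic marker argues against lysis, and complementation ties the export failure to the deleted gene. His conclusion stands, and I recommended writing it up.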